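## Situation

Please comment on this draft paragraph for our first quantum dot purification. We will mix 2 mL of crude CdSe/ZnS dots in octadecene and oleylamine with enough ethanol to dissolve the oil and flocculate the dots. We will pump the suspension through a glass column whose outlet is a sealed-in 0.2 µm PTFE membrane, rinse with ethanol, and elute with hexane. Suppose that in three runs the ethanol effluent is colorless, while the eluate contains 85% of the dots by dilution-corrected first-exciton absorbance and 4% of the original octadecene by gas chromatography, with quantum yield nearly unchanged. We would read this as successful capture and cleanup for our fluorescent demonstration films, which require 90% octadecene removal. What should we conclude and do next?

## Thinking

Your reading depends on whether the crude mixture and the eluate can be compared fairly, since purification changes the solvent, the free ligand content and possibly the aggregation state along with the oil content.

Octadecene mixes poorly with small amounts of ethanol, so oily droplets could lodge on the PTFE and wash out with the dots. However, you specify enough ethanol to dissolve the oil, and gas chromatography measures the carryover directly. Finding only 4% rules this out as a practical problem.

Individual dots are far smaller than the pores, so capture might also fail. But the membrane only has to retain flocs, which hexane then disperses into particles small enough to pass. A colorless effluent alone would be weak evidence of that, whereas recovering 85% after an ethanol rinse is strong evidence. It also shows that irreversible sticking is at most a modest loss.

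Could that recovery be inflated? Changing between these nonpolar solvents has only a small effect on first-exciton absorbance. Aggregates could add scattering, but the eluate has just passed through a 0.2 µm membrane in a good solvent, and nothing you describe suggests that they are forming again. Ethanol can also strip surface ligands, yet damaging loss would be expected to show up as poor redispersion or dimmer emission, and you see neither.

Finally, some apparent cleanup could simply reflect having less product. Dividing the 4% residual oil by the 85% recovery gives 4.7% of the original octadecene per dot. That is about 95% removal on this stricter basis, or 96% overall, and both comfortably exceed your 90% requirement. These figures do not measure oleylamine removal, but you are not claiming that, and your stated specification does not require it.

With three runs in agreement, I am confident that your interpretation is sound. Report that the procedure recovers 85% of the dots and removes 96% of the octadecene with nearly unchanged quantum yield. Keep the method as drafted and go on to make the demonstration films.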